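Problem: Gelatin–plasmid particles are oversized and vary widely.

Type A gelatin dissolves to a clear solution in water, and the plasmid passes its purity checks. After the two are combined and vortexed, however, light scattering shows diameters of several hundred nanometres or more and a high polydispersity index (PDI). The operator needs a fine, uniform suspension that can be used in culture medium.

The usual practice is to add DNA to freshly dissolved, hot gelatin, on the assumption that flexible chains wrap it best. In fact, assembly at 55 °C gives much less uniform particles, with over twice the diameter obtained at 37 or 23 °C.

**Correct the temperature first.** Dissolve at 55 °C, then hold both solutions until they reach 37 °C. Use purified water at about pH 6, without added salt. Transfer plasmid (100 µg/mL) into the same volume of gelatin and vortex on the highest setting for one minute.

**If clumps persist, check zeta potential.** Nearly neutral complexes aggregate. Test gelatin to DNA mass ratios between 20:1 and 100:1, and select a slightly charged preparation of 150–200 nm with PDI near 0.2. A ratio between two good ones can still fail.

**Stabilize last.** Give assembled particles four cycles of 30 minutes at 55 °C and 5 minutes at 0 °C. This avoids crosslinkers that might bond to DNA.

These settings rest on narrow evidence. Rescreen after changing gelatin or buffer, and do not assume they suit desolvation or salt-driven preparations.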